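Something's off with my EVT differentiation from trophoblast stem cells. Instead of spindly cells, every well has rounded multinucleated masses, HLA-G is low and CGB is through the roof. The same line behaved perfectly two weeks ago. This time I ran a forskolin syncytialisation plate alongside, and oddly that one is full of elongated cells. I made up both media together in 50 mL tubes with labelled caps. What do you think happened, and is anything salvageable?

You almost certainly swapped the media, probably by switching the caps. Forskolin explains the fused, CGB-rich masses, and EVT medium explains the elongated cells. Stain a well of the elongated plate for HLA-G to confirm.

Fusion is irreversible, so that plate is only useful as a syncytial staining control. The elongated cells are probably salvageable. Continue in fresh EVT medium for their stage, usually dropping NRG1 on day 3 and KSR on day 6. Check whether they received Matrigel and the right coating, and keep them for pilot work.

Discard both tubes and repeat from stem cells for reportable data. Label the tube bodies, and add forskolin only after the EVT medium is put away.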